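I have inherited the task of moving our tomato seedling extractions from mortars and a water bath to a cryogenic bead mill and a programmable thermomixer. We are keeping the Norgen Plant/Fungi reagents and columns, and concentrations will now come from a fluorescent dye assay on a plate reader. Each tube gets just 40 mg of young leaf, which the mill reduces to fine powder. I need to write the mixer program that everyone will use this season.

The setting that deserves most thought is temperature. Copying 65°C from the water bath would be easy, but new hardware leaves the CTAB and silica chemistry unchanged. With these reagents, young tomato leaves can give roughly 50 percent more DNA when lysed unheated. The suspected reason is that warmth also extracts polysaccharides, which get in the way of binding.

My draft program therefore holds 25°C for 10 minutes. I will not set it colder, as CTAB can come out of solution. Tubes go in after a 20-second vortex with 500 µL Lysis Buffer L and 1 µL RNase A, and get two or three inversions along the way. Everything from Binding Buffer I onward stays the same.

Support for this is limited to one laboratory, so before saving the program I will run matched halves of about ten milled samples at 25°C and 65°C. I will read them on one plate, take exp(mean(ln(unheated yield / heated yield))), and inspect purity and gel integrity. Anyone bringing grasses or SDS reagents should start with the heated program.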